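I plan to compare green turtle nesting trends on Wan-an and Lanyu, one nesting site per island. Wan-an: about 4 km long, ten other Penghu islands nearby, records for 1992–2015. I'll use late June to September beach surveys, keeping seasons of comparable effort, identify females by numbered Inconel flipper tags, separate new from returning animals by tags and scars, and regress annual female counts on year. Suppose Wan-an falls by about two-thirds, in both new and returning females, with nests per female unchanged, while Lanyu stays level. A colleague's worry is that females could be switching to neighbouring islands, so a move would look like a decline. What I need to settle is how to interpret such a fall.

The obvious reading is that far fewer females are coming to breed at Wan-an. Effort is comparable, individuals are identified, and the 24-year record spans several remigration intervals of roughly three to five years, so a sustained fall of two-thirds is unlikely to reflect a few poor seasons.

Movement to neighbouring islands could undo that reading, since those beaches are within easy swimming distance and I would not see females using them. To explain the fall, though, a large share of the colony would have to abandon Wan-an altogether. Green turtles return to their natal area, and established breeders are strongly faithful to their nesting beach, both within and between seasons. Occasional switches happen, but a steady low rate would remove a similar fraction each year. Switching would need to have increased greatly to create this trend.

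The supposed results give no sign of that. Females lay several clutches a season, so if they were increasingly spreading their nesting among islands, I would expect fewer nests per female on Wan-an, yet that figure is unchanged. Looser homing by first-time breeders could reduce new arrivals, but returning females, the least likely to move, fall too. What remains is a wholesale departure between seasons, with those staying behaving just as before, and nothing described here suggests that. Tag loss could shift animals from the returning to the new category, but would not lower both.

The decline holds. I will report a fall of about two-thirds in Wan-an's nesting population, with the regression slope and its confidence interval. Fewer new females point to weaker recruitment, while fewer returning females fit adult losses and the knock-on effect of fewer recruits. Lanyu's stability suggests pressures particular to Wan-an's turtles, at their beaches or feeding grounds, although the counts alone do not identify the cause.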